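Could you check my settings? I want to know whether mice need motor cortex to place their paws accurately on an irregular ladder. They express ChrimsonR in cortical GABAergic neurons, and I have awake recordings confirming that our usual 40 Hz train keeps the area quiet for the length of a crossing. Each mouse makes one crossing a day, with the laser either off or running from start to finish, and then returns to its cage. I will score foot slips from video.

Keep your 40 Hz train. Driving inhibitory cells that fast can leave cortex suppressed after the light stops, which matters when you must distinguish one task epoch from the one immediately after it. In that case you would look for the lowest rate that silences fully. Your light covers the entire crossing, and the next measurement comes a day later, so there is no adjacent epoch to contaminate. Counterbalance laser and no-laser days, include illuminated mice without the opsin, score the videos blind, and compare slips per step within each animal.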